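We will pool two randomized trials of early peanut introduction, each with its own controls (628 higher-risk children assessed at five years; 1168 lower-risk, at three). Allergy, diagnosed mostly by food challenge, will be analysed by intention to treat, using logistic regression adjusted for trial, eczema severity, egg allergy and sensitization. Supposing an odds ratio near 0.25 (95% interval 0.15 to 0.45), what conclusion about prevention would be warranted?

Following a child from allocation to the final count, the first place the effect can leak is the diet. Some assigned to peanut won't eat enough, and some controls will eat it anyway. Intention to treat keeps them in their groups, which generally dilutes the benefit.

Next comes diagnosis. Children who miss assessment drop out of the count, and those diagnosed without challenge may be misclassified. Manufacturing a fourfold difference in odds would require many hidden cases concentrated in the introduction arms, which is unlikely with good follow-up and mostly challenge-based diagnosis.

Finally, the diagnoses enter one model. Adjusting for trial preserves each randomized comparison despite the different ages and risks, provided the other covariates are baseline measurements. The higher-risk trial will probably supply most cases, so the pooled figure may chiefly reflect it. Showing each trial's estimate will make that clear.

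You would be warranted in concluding that early peanut introduction substantially prevents peanut allergy at three to five years in populations like these. The odds fall by about 75%, with an interval of 55% to 85%, and absolute benefit will be greater in higher-risk children. Persistence after stopping peanut is a separate question.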